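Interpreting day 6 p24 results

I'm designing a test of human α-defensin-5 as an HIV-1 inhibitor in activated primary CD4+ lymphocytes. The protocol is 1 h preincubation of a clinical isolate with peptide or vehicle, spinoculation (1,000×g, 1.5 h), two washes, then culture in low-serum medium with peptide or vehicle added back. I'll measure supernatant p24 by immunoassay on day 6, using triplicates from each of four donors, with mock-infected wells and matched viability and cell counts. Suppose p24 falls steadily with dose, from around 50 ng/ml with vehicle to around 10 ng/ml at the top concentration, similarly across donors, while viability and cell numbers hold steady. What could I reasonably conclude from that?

You could conclude that α-defensin-5 inhibits replication of this isolate in primary CD4+ lymphocytes under these low-serum conditions, dose-dependently and by about 80% at the top concentration. Consistency across four donors supports that, and steady viability and counts argue against cell loss as the cause.

Spinoculation would mislead you if it forced virus into cells without its normal receptors, but 1,000×g does not fuse membranes. It mainly increases virus attachment, and entry still requires envelope, CD4 and a coreceptor. Vehicle and peptide wells also receive the same spin, and much of the day 6 p24 comes from later rounds of infection that occur without centrifugation. The spin therefore gives no reason to discount the fivefold reduction.

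Because peptide is present both before infection and throughout culture, the result measures overall inhibition of replication, without identifying the step affected or whether the peptide acts on virus or cell. Report inhibition relative to each donor's vehicle control, with an IC50 estimated from the dose curve.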